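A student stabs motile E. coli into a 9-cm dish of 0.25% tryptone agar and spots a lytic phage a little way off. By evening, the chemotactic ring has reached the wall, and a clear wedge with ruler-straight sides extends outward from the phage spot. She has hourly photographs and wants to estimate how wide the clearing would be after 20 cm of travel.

Killed bacteria leave attractant uneaten, so the wedge attracts the survivors beside it.

**Can she extend the straight sides to 20 cm?** No. The flanks can turn inward and rejoin, leaving only a narrow infection traveling steadily with the front.

**What should she measure?** She should track the gap at the front on a 24-cm plate for about 48 hours, because her dish can end before the turn begins.

**What would a simulation need?** It needs a multistage latent period and separate nutrient and attractant fields. Omitting either can hide the closure.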